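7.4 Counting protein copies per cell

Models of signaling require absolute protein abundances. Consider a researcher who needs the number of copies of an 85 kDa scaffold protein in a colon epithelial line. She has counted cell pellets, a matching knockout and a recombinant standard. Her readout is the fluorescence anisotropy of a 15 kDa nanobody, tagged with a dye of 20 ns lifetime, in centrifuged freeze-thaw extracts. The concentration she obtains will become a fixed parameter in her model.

Treat the extracts with a nuclease before converting any reading into a copy number. A transparent supernatant still holds soluble DNA and RNA, and these are the first suspects whenever a long-lifetime probe reads high.

The Perrin relation, r = r0/(1 + τ/θ), explains why. With r0 = 0.4, lifetime τ = 20 ns and a correlation time θ of about 0.6 ns per kDa, the nanobody should give 0.12 alone and 0.30 on the scaffold. If nucleic acids lengthen the free probe's θ by 50%, it gives 0.16. A curve made in buffer would interpret this as about a fifth of the probe being bound, counting molecules that do not exist.

Begin with three freeze-thaw rounds at 50 million cells per mL in PBS supplemented with 0.01% Triton X-100, EDTA-free protease inhibitors and 5 mM MgCl2, the nuclease's cofactor. Incubate with a Benzonase-type enzyme at 37 °C for 90 minutes, or try cooler conditions for a labile protein. Clarify at 4 °C (20,000 × g, 20 minutes), and measure after 10 minutes with the probe.

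Next, establish that digestion is sufficient. A nonbinding nanobody with the same dye is measured in buffer and in extracts incubated with and without enzyme. More enzyme or time is applied until its reading settles, while an immunoblot confirms intact, soluble scaffold. Viscosity is only the presumed mechanism, so the measured decline is described as nuclease-sensitive background. Any remainder calls for a probe-free optical check and then a test of nonspecific binding.

Finally, subtract the nonbinding probe's value from each measurement, a correction that cannot itself regain dynamic range. Calibrate with subsaturating standards in equally digested knockout extract, which also serves to balance total lysate between wells. Accept concentrations above 3.3σ/slope, σ being the standard deviation of digested blanks. Copies per cell equal the dilution-corrected molar concentration times Avogadro's number, divided by cells per liter of extract.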